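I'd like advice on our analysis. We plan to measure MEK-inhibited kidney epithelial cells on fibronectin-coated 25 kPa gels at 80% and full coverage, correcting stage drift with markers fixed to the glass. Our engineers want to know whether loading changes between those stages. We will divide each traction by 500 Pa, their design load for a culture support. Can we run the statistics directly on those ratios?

Drift is what most people would query, but your fixed markers cover it. The other question with any normalised trend is whether the divisor could be producing it. In zebrafish gene editing, the proportion of edits that are exact can rise simply because faulty edits become rarer. Likewise, traction expressed against vehicle can swing from below one to above one as a sheet closes, because the controls relax while inhibited cells don't.

That requires a denominator capable of responding. Yours is 500 Pa at every coverage, so a 20% change in the ratio is a 20% change in measured traction. You have only changed the units.

Analyse the ratios as planned. Average fields within gels and gels within experiments, then give the engineers the difference between stages with its confidence interval.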